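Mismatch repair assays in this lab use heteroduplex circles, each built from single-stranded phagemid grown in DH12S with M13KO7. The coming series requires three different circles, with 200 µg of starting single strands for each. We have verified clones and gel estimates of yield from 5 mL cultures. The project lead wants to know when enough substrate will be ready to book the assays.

1. Look up the density at which the small cultures received helper. Yield follows the cell count at that moment, so estimates from OD600 0.05–0.1 understate several-fold what 0.6 can deliver.
2. Reserve two days for a pilot, because reports from other groups conflict. Compare low and high density at a fixed helper-to-cell ratio, with and without later dilution, by running digested particles on agarose.
3. Allocate one 2 L baffled flask with 200 mL of selective 2xYT per construct, since a good one can supply over 300 µg. Do not seed it from an infected tube. Outgrowth can leave you with plenty of bacteria and no starting material.
4. At OD600 0.6, add about 3 × 10¹¹ pfu per flask, which is already close to saturating. Rest for 30 minutes, shake for 90, add kanamycin to 75 µg/mL, and continue overnight without fresh medium.
5. Allow another day for a gel check and anion-exchange purification. Once each construct has delivered 200 µg, add your usual heteroduplex assembly time and book the assays.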